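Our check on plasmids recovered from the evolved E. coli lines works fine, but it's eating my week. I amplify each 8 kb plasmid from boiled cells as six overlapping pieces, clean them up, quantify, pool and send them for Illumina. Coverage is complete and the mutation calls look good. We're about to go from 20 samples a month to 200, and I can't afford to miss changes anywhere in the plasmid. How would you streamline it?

I'd drop the PCR and sequence the plasmid directly. Grow 1 to 1.5 ml selective cultures in deep-well blocks, do 96-well minipreps, and send the plates for tagmentation libraries and Illumina. That replaces 1,200 PCRs a month with about three plates. It also catches IS insertions, duplications and primer-site deletions that amplicons can hide, especially in mixed populations.

Aim for 100x coverage for clones, or around 1,000x for variants at a few percent. Ask for bead normalisation so you needn't quantify every well. Run breseq with the host genome included, and check new junctions and coverage as well as SNPs.

Other routes are better in particular cases:

- For clones and fast turnaround, whole-plasmid nanopore sequencing resolves rearrangements and multimers well, but is less reliable at homopolymers and methylation sites.
- If low copy number limits yield, try phi29 rolling circle amplification from lysates, allowing extra reads for host DNA.
- If you want to avoid culturing, try one PrimeSTAR GXL reaction with inward-facing primers, 5′ ends about 130 bp apart. Besides the short product, it gives the whole circle with internal copies of both primer sites. Gel purify the long band and call those sites from reads extending past the primers' 5′ ends, confirming mixed calls independently. Alternatively, multiplex your primers in two reactions of alternating, non-overlapping amplicons, then combine them for one bead cleanup. PCR's blind spots remain either way.

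Before switching, run 20 previous samples and the ancestor through the new workflow and compare calls. Leave a blank in a different position on each plate to reveal contamination and plate mix-ups.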